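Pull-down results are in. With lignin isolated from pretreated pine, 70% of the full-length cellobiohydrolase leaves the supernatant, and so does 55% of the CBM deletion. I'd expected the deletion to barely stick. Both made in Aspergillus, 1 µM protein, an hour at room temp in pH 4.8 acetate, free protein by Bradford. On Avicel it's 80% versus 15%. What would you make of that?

I'd believe it. Your deletion has lost most of its cellulose binding, as it should, and the rest of the protein evidently sticks to lignin without a CBM. Lignin adsorbs proteins through fairly nonspecific hydrophobic and electrostatic contacts, which a catalytic domain can supply. If your construct retains the linker, that may contribute too.

Don't read the 15-point difference as the CBM's share, because a single loading with plenty of lignin can hide a sizeable difference in affinity. Next, run both proteins from about 0.2 to 10 µM at fixed lignin and compare the initial slopes of the isotherms. Include protein without lignin to catch tube losses or precipitation, and prepare standards in lignin-only supernatant. You have only about 50 to 60 µg/mL protein to start with, and soluble phenolics interfere with Bradford, so use activity on pNP-lactoside or methylumbelliferyl lactoside as a cross-check and for the low points.

To see what drives the binding, add 0.1% Tween 20 to one set and 0.3 M NaCl to another, reading both by activity since Tween also upsets Bradford. Relief by Tween suggests hydrophobic contacts, while relief by salt suggests charge. If the linker is still present, a papain-trimmed, repurified core will show whether it or the catalytic domain is responsible.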